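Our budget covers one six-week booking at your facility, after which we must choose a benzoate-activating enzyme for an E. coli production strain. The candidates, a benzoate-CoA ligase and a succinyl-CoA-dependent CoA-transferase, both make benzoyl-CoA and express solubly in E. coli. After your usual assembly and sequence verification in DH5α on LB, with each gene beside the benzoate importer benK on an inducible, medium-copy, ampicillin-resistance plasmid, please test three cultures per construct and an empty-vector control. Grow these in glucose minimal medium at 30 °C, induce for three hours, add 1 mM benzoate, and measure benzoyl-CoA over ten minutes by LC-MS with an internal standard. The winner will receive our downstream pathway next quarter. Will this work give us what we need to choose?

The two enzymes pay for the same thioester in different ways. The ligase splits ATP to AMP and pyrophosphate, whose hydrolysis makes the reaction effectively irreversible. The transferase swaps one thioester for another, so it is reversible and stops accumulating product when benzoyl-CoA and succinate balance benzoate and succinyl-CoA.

Accumulation could therefore favour the ligase regardless of which enzyme would better feed a pathway. And with that pathway postponed, either enzyme locks scarce CoA into a dead end. How early could this begin? The genes first sit beside benK during cloning, where the promoter may leak and LB's yeast extract may contribute benzoate-like compounds. Correct transformants might be precisely the ones that cannot grow.

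Reasoning gives us only that suspicion. What limited experimental evidence adds is that these importer and activator pairs can indeed prove unclonable without any inducer or added benzoate, and that even a slow thioester-consuming enzyme can rescue them. Success rates are unknown, and CoA starvation is inferred rather than demonstrated.

We should expect the present plan to stall at construction, though that is not certain. We should build both plasmids with the same CoA-releasing consumer already in place and compare sustained formation of its product. We need to verify that recovered clones retain uptake and activation, and that the consumer has enough capacity to distinguish the candidates.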